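Trimming a protein's tail is meant to reveal what the tail holds together. In the yeast proteasome, a protein-shredding machine, removing the last residue of one docking tail leaves the assembly apparently stable, possibly because the stump still grips. Only removing all three docking residues exposes its contribution.

Switching off a scanner room's lights is meant to reveal whether they add radio noise. But dark lamps can go on interfering, probably because their power supplies stay live, so the proper reference is with the breaker off. In both cases, something counted as gone may still be working.

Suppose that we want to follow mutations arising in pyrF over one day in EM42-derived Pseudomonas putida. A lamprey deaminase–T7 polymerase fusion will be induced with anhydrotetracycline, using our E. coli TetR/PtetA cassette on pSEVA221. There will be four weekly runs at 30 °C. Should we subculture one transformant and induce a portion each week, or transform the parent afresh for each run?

The first option trusts an off setting for weeks, and any activity that survives such a setting adds up with time. The uninduced culture is our trimmed tail or darkened room, while only cells without the fusion correspond to full removal. Mutations collected during subculture would be credited to one day's induction, inflating the rate.

The analogies can't tell us how much activity remains. This cassette, well regulated in E. coli, can be almost fully on in this strain without inducer, for unknown reasons. Other labs get anything from weak to strong induction with other Tet designs, some identically named, so check yours.

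Put GFP in the exact cassette and backbone. Run cytometry in both hosts, with and without 0.5 µM inducer, at zero, one and two hours. Subtract the empty-vector median, then divide induced by uninduced. Bright, overlapping peaks and a ratio near one mean always on. Meanwhile, transform afresh, and count mutagenesis from the moment the plasmid enters.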